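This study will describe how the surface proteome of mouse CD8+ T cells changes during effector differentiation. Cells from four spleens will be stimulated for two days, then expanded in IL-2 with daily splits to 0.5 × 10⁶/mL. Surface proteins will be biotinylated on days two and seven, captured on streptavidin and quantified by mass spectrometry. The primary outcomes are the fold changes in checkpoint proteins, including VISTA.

The VISTA contrast will use separate cultures, reseeded throughout at 3 × 10⁶ live cells/mL or more in 96-well plates and fed by partial medium exchange. Sparser seeding removes surface VISTA within a day, so the daily splits would masquerade as an effect of differentiation. Density will be matched at both harvests and recorded for every sample. Declines in diluted samples will not be attributed to activation. Because the threshold has been characterized in only one laboratory, flow staining across several densities will confirm it before collection begins.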